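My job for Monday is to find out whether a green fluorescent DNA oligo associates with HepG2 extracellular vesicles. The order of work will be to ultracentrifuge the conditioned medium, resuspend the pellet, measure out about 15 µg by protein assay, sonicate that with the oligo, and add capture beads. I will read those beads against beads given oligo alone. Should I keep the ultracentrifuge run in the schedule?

I should keep the run exactly where it is. Ultracentrifugation causes trouble when a small HepG2 prep is spun after loading, which erases nearly all of its oligo signal on beads.

In my schedule, the spin comes before the vesicles ever meet the oligo. There is no cargo to dislodge yet, and I measure out my 15 µg afterwards, so any vesicles lost during isolation are already accounted for. This is ordinary vesicle isolation, and it works. I will spin the medium on Monday and continue as written.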